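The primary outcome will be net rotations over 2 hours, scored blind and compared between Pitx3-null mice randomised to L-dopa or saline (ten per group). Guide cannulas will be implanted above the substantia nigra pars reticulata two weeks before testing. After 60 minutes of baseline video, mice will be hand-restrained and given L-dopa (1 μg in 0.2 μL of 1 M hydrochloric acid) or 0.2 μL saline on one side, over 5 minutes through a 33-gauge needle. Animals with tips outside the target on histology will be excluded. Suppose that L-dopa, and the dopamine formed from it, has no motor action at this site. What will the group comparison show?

With L-dopa assumed inactive, any group difference must come from something else that differs between the injections. Restraint, needle insertion and 0.2 μL of fluid could each disturb one nigra and provoke some turning. However, both groups receive them, and a slow infusion through a fine needle should have a small, brief effect. They add noise but should not separate the groups.

The solvent is not shared. One group receives saline, while the other receives 1 M hydrochloric acid, at about pH 0. That delivers 200 nmol of acid alongside only 5 nmol of L-dopa, which neutralises almost none of it. Brain tissue buffers roughly a few tens of nanomoles per microlitre per pH unit, so this load could severely acidify a few microlitres. The mouse pars reticulata occupies only around one microlitre. The acid would need to be tens of times weaker to be plausibly harmless, and here it should silence and kill neurons across much of the target. Excluding misplaced tips will not help, because it retains precisely the animals with acid in the nigra.

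Reticulata neurons tonically inhibit the motor thalamus, superior colliculus and brainstem. Losing their output on one side typically causes turning away from that side, which is also what would be expected from a local dopamine action. Initial excitation or spread to neighbouring structures could complicate the time course and direction.

The L-dopa group will therefore most likely show more net contralateral rotation than the saline group, an acid injury effect that mimics drug efficacy. The L-dopa should instead be prepared fresh in a near-neutral vehicle, most easily as the soluble methyl ester, with controls matched for pH and osmolarity. An acid-only group would expose the artefact in the existing design, and sections should be examined for necrosis as well as tip position.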